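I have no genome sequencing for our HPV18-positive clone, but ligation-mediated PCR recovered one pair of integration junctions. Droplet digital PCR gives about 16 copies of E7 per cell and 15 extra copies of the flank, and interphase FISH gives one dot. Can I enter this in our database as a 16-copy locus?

Run a single-cutter Southern with a viral probe before entering it. Multiply 16 by the fraction of signal in junction bands to estimate the virus-host array. Genome-length bands indicate tandem copies or episomes, which a noncutting digest distinguishes. Cross-check by fiber-FISH, coloring virus and flank separately and counting purely viral fibers too. Droplets count targets regardless of arrangement, and junction PCR can miss a virus-only array's two ends. Such an array can therefore accompany yours despite one junction pair, one dot and nearly equal counts.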